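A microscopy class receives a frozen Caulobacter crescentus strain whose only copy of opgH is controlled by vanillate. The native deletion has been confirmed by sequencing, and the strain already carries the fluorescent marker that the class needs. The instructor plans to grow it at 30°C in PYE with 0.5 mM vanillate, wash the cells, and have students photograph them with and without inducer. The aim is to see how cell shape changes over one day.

Question 1. When is PYE a poor choice for work with this kind of strain?

Answer. It is a poor choice while the strain is being made or given another construct. Recovery can fail in PYE, possibly because its osmolarity is low, so those procedures belong in M2G with inducer throughout.

Question 2. Does that concern require any change to the instructor's plan?

Answer. It does not. The strain arrives complete, with its marker in place, and nobody will transform it or select recombinants. An established OpgH depletion strain grows like wild type in PYE with vanillate. Switching to M2G would only slow growth and delay the phenotype.

Question 3. How should the class proceed, and what should it expect?

Answer. Students should wash an exponentially growing culture and divide it between PYE with vanillate and PYE alone, then image both hourly. The induced cells should keep their normal shape. The others should bulge near the stalked pole after roughly five hours, which can be read as the effect of losing OpgH.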